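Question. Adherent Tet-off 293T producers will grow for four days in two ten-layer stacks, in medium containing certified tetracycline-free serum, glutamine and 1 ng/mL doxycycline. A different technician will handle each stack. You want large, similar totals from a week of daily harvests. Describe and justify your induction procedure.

Model answer. Stray antibiotic in serum might prolong repression, but this serum is certified free of it.

More important is that a weakly attached layer must last through prolonged handling. Force can break such attachment, and the damage then masquerades as a change in activity. Tumour cells can tear a gelatin coating, probably by pulling, and the holes get scored as digestion.

Here the force would come from washing out the drug. Washed stacks tend to give smaller, more variable totals, probably because each operator loosens the cells differently. This could be mistaken for uneven induction.

Use no rinse, whether buffer or medium, because feeding alone dilutes this dose sufficiently. Drain each stack gently, and promptly but slowly add 1,000–1,500 mL of warm, doxycycline-free complete medium. Equalise the layers. At 24 hours, discard and refeed. From 48 hours, harvest and refeed daily until detachment becomes substantial.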